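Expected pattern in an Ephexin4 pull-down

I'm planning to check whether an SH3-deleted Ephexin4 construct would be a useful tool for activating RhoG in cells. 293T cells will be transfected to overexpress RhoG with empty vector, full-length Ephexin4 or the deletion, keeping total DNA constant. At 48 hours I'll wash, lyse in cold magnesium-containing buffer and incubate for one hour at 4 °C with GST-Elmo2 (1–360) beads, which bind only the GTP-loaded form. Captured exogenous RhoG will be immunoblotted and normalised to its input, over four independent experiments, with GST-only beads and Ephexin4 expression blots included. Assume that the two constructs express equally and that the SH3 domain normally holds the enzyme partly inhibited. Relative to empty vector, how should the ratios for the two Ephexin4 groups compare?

Let's follow RhoG from the cell to the band. We start with an overexpressed pool, some of which endogenous exchange factors load with GTP, so empty vector will give a signal. Some is held by RhoGDI, and Ephexin4 acts on the accessible remainder. Our first risk is a ceiling: if full-length Ephexin4 already loaded nearly all of that pool, removing its brake would add nothing. With abundant RhoG, continuing hydrolysis and a partly inhibited enzyme, we should have room to spare.

Next we lyse. RhoG-GTP can now hydrolyse its nucleotide, exchange it, or stay with cellular effectors. Cold, dilution and magnesium slow the chemistry, while excess bait competes with the effectors and protects what it captures. We will lose some signal here and in the washes, but erasing a difference would require substantially greater losses from the deletion sample, which identical handling gives us no reason to expect.

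At the beads, we should consider that Ephexin4 can itself associate with Elmo proteins, which can relieve its inhibition. Could the bait activate the full-length enzyme, or bring down RhoG indirectly? To close the gap, that would need substantial GTP loading in cold, dilute lysate without added nucleotide, or an Ephexin4-bridged pool rivalling direct capture. Both are unlikely, since exchange is slow under these conditions and exchange factors hold nucleotide-bound GTPases only weakly. Finally, we divide captured RhoG by its input, which corrects for expression differences as long as the bands are unsaturated.

We should therefore see the highest ratio with the SH3 deletion, an intermediate ratio with full-length Ephexin4, and the lowest with empty vector, set to one. GST-only beads should be essentially blank. The deletion keeps the catalytic DH-PH region and loses a restraint, so it should be a useful RhoG activator, although the size of its advantage has to come from the blots.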